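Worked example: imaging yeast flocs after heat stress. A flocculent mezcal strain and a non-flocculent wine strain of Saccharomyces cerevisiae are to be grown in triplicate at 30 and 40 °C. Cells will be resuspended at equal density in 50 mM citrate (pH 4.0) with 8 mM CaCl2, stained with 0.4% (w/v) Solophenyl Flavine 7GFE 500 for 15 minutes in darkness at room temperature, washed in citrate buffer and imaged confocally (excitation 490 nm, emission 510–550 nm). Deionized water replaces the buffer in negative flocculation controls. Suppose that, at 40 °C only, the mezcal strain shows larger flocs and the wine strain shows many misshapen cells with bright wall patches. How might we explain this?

Solophenyl Flavine binds cell wall polysaccharides, so it outlines cells and brightens where wall material is thicker or more accessible. Flocculation depends on Flo proteins binding mannans on neighbouring cells, which requires calcium. The citrate and calcium buffer supports this binding, and dispersal in the water controls would indicate true flocculation.

Could the dye itself damage cells and create these appearances? It is applied for only 15 minutes after growth, far too briefly for cells to grow into abnormal shapes. The 30 °C cultures also receive identical staining and show neither change, and even dead cells generally retain their walls and flocculins. Dye toxicity is therefore not a plausible explanation, and the differences point to growth temperature.

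Heat stresses the wall and activates the cell wall integrity pathway. Disturbed polarised growth produces irregular shapes, while local repair deposits extra chitin and glucan that stain brightly. In a strain with functional FLO genes, stress can also increase flocculin display or surface hydrophobicity, making cells adhere more strongly.

The likeliest explanation is that the strains respond differently to 40 °C. The mezcal strain increases flocculation, which may help protect it, while the non-flocculent wine strain suffers wall and growth defects and patches its walls through compensatory synthesis.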